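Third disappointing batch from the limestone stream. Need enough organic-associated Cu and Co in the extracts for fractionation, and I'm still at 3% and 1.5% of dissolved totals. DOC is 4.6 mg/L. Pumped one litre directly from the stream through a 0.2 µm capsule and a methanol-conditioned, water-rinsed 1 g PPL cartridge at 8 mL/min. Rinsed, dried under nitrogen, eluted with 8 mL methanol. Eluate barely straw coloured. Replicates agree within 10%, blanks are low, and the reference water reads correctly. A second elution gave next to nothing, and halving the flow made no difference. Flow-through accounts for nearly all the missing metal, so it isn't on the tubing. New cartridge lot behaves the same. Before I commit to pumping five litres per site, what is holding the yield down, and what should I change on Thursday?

The loading pH is almost certainly the main limit, so acidify to pH 2 before loading. Limestone water is usually near pH 8, where organic acids are ionised and pass through PPL with their metals. That fits your pale eluate, and five litres would mostly add breakthrough.

On Thursday, filter one batch into an acid-washed container and load separate litres at natural pH and pH 2, adjusted with trace metal grade HCl. Add one at pH 4 if you want to test a milder treatment. Expect roughly 1 to 1.5 mL of concentrated acid per litre for pH 2, but let the carbon dioxide escape and check an aliquot with a meter. Rinse at the matching pH, keep your other settings and include an acidified blank.

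Measure DOC and both metals in each feed and flow-through, and the metals in each eluate. At pH 2, expect a third to a half of the carbon to be retained, roughly four times as much as at pH 8. That outweighs the dissociation of some complexes, so copper yield should roughly double and cobalt roughly quadruple, bringing both to around 6%. The gain depends on your stream's ligands, and cobalt may stay low throughout if it is mostly inorganic or weakly bound. Scale up whichever treatment gives enough metal, remembering that acidified extracts may no longer represent native speciation.

If the fractionation needs intact complexes, use 1 kDa tangential flow ultrafiltration at stream pH, accepting that the smallest ligands escape. Failing that, load five cartridges with one litre each at stream pH and pool the eluates, which should give five times your present mass.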